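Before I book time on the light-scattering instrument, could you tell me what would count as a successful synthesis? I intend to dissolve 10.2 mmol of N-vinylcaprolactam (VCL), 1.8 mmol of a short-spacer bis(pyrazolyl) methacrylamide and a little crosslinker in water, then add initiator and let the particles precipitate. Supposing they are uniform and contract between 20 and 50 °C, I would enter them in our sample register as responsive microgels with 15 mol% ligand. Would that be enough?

No, because particles with too much ligand also contract. In aqueous batch reactions with VCL, short-spacer pyrazole methacrylamides end up at as much as twice their feed fraction. At your loading, the worst cases are pure comonomer spheres, still uniform but unresponsive to heat. Book the NMR spectrometer too.

1. Dialyze and dry some product, and note its mass m in grams.
2. Acquire a proton spectrum in deuterated chloroform containing s moles of benzyl benzoate. Missing poly(VCL) signals mean that VCL was shut out.
3. Choose a comonomer peak free of overlap. Divide its integral per proton by the standard's integral per proton, and multiply by s to get n.
4. Disregarding crosslinker, take v = (m − nM)/139.2, with M the comonomer's molar mass. Register n/(n + v) as the ligand fraction.

Should this monomer be indispensable, dosing it 3 minutes after initiation or cutting the feed toward 5 mol% removes only part of the surplus, so measure again afterward. Otherwise, answer a high result by changing to BPMA-L, the long-spacer methacrylate whose content matches feeds of 5–15 mol%.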